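A biochemist would ordinarily assume that a zinc-finger protein with a bright fluorescent tag and the right size on a blot is ready to bind DNA. Yet many such preparations yield no binding motif, for unknown reasons. Evidence that a molecule has been made overestimates how often it works, because working demands more.

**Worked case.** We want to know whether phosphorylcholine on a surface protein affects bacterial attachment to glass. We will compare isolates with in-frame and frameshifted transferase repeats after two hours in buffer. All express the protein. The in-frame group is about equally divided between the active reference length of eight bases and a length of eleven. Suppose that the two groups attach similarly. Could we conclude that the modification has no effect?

The open frame, like the correct band, vouches only for production. If half of the supposedly modified group is unmodified, a real difference in means shrinks by about half and could be dismissed. The conclusion would therefore be unsafe.

A length that keeps the frame can nevertheless abolish the modification. This occurs in one such transferase at eleven bases, which add only one glycine, and it too is unexplained. Set the eleven-base isolates aside as unresolved, and compare eight-base isolates with frameshifted ones. Then test several independent eleven-base isolates by denaturing blot or mass spectrometry, with both kinds of control and freshly checked tracts. Return them to the ON group only if they consistently carry phosphorylcholine.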